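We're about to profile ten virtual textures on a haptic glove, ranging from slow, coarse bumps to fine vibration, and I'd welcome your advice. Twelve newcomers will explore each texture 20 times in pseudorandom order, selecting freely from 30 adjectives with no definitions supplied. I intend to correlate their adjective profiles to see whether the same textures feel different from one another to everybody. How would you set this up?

Your correlation could miss a shared contrast. One wearer might separate two textures as "ridged" and "silky," and another as "lumpy" and "fuzzy." Those changes occupy different columns, even after baseline subtraction. This happens with touch evoked by nerve stimulation, which is reason to test for it with a glove.

1. Convert each wearer's felt trials to texture-by-adjective proportions, dropping textures missed on over a quarter of presentations.
2. Within each wearer, compute d(a,b) = √Σₖ(x(a,k) − x(b,k))², where x(a,k) is the proportion for texture a and adjective k.
3. Correlate the unique distances, 45 for ten textures, between each pair of wearers. Exclude the diagonal.
4. Run your adjective correlations as well, and compare both with results from shuffled texture labels, across the set and inside clusters of similar textures.

When both are at chance, inspect split-half reliability before inferring disagreement. When both work equally well, take either. When distances outperform adjectives and chance, use them, reporting shared fine distinctions if that holds inside clusters and a shared broad division otherwise.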